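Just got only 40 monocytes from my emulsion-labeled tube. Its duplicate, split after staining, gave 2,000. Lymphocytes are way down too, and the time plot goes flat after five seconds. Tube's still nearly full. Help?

That sounds like a clog or air bubble stopping acquisition, so your cells are probably still in the tube.

1. Take the tube off and keep it cold and dark.
2. Prime or backflush, then run beads or water as appropriate to check flow. If it is still blocked, run cleaning solution for 5 to 10 minutes, followed by water.
3. Resuspend the sample and pass it through a 35 to 40 micron strainer into a new tube. This also fixes a cracked tube that cannot hold pressure.
4. Rerun as a new file, watching the time plot, and exclude the first run.

If beads also stall, check the sheath tank and tube seal, then call the core staff. Next time, add 2 mM EDTA to the buffer and filter just before running.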